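Gel selection is meant to recover self-cleaving DNA by collecting the shortened strands. With salt carried over, some intact guanine-rich strands fold compactly and run at the same position, so they are collected as catalysts.

Gas chromatography measures the drug precursor taxadiene in engineered leaves. Boosting an upstream enzyme raises a native compound with nearly the same exit time and the same main ions, which mimics a better yield. Both methods credit everything at one position to the wanted product.

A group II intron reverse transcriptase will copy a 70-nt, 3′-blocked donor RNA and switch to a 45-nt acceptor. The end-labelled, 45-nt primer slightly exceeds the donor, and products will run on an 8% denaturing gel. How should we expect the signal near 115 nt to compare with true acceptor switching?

| Measurement | Wanted | Also counted |
|---|---|---|
| Fast band | Cut DNA | Folded DNA |
| Peak | Taxadiene | Leaf compound |
| 115-nt band | Donor–acceptor cDNA | Acceptor-free cDNA |

Expect an overestimate of unknown size. Despite the block, the enzyme can jump to another donor, at its end or internally. Free primer can also start at the donor's end, giving 45 + 70 nt.

Unlike folded DNA, these strands really are the expected length, so heating won't move them. Excise and sequence each longer size region, amplifying without relying on acceptor sequence. Multiply its intensity by the fraction of reads in which a properly primed, complete donor copy continues into acceptor, and credit only that share.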